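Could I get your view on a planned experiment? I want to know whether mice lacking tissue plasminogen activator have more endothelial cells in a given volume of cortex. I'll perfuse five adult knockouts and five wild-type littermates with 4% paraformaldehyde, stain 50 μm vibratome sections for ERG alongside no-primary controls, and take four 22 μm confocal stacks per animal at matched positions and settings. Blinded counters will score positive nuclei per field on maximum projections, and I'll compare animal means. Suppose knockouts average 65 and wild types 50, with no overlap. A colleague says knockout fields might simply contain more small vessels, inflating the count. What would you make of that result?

On its face, 65 against 50 means about 30% more endothelial cells per volume of knockout cortex, since ERG marks their nuclei and every stack samples the same volume. Could extra small vessels be inflating that? They would certainly raise the count, but those vessels are made of endothelial cells, which are exactly what you set out to count. My objection would only matter if you claimed more cells per length of vessel, and you aren't asking that. With blinded counts, matched positions and no overlap between five animals per group, I withdraw it. The knockouts have a higher endothelial cell density in the cortex you sampled.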